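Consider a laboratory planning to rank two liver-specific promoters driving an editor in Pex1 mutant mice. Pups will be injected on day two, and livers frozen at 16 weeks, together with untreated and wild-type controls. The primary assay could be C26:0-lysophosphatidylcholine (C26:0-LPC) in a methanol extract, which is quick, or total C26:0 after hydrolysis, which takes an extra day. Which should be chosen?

Begin by asking whether the methods measure the same thing. One counts a chain in a single kind of carrier, and the other counts it in all carriers. Since each carrier is formed and consumed in its own way, a small one need not track the sum.

Here the small carrier is LPC. If it fails to respond, a good promoter and a poor one will tie, and both will seem useless.

In this model, that is the outcome to expect. Hepatic C26:0-LPC remains near untreated levels at 16 weeks, even when total C26:0, histology and gene expression approach wild type. No mechanism has been established. The laboratory should therefore spend the extra day on total C26:0, rank the promoters by (untreated − treated) / (untreated − wild type) with confidence intervals, and confirm the ranking against editing and C27 bile acid intermediates in the same livers, adding a collection at about six weeks because even a weak promoter may give nearly full rescue by 16.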